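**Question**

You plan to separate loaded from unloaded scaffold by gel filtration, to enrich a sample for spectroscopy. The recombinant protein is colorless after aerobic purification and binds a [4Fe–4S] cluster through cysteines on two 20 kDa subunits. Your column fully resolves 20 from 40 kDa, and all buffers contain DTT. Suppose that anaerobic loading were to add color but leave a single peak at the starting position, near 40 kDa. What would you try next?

**Model answer**

Poor resolution is the obvious concern, but this column can distinguish monomer from dimer. The weaker assumption is that the starting material has experienced nothing resembling the treatment. When a system provides its own version of an input, supplying more changes little, however important that input is. For instance, a methylating enzyme can have no visible effect on methylation-dependent DNA introduced into leaves, probably because the plant got there first.

Here the host or buffers may have contributed a colorless metal that ties two subunits together at the cluster site. Loaded and unloaded proteins would then travel together, and I might abandon a workable separation, believing the scaffold to be permanently dimeric.

The size of a cluster-free preparation need not be its apo size: a scaffold that purifies as a dimer, apparently through stray metal, can really be a monomer that pairs on cluster binding. I would strip it overnight at room temperature in 100 mM dipicolinic acid and 25 mM MOPS, pH 7.0, and look for a 20 kDa peak. A folded mutant with alanine at the bridging positions should run there even without stripping. After removing the chelator, I would load overnight anaerobically with 5 mM DTT and up to twelvefold ferric chloride and sodium sulfide, then desalt. Expecting only partial conversion, I would promptly collect the colored dimer away from the colorless monomer.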